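To follow bone mineralization in living zebrafish, researchers use the fluorescent dye calcein. On the jaw, it also enters dead cells capping small skin spikes. As the caps shed and regrow, bone seems to lose and gain mineral. Whenever two things share a label, a change in either can be read as a change in the one intended.

**Exercise**

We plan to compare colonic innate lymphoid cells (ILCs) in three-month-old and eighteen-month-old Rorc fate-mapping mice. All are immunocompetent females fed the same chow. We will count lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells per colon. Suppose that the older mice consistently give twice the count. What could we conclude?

**Solution**

The count rests on a label with more than one source, so it rises when any source grows. The reporter is our calcein, ILCs are the bone, and αβ T cells with reduced surface receptor are the caps. Both counts will be too high, and more T cells in old mice could imitate ILC expansion. We could conclude only that the gate holds more cells.

Despite CD3 and TCRβ exclusion, roughly 40–80% of such a gate can be T cells, which CD5 reveals. Stain fresh samples with CD5 in a dedicated channel and measure its positive fraction, f, within the gate. Multiply each apparent count by (1 − f), using that animal's own value, since age might change it. Claim an ILC increase only if the CD5-negative counts differ.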